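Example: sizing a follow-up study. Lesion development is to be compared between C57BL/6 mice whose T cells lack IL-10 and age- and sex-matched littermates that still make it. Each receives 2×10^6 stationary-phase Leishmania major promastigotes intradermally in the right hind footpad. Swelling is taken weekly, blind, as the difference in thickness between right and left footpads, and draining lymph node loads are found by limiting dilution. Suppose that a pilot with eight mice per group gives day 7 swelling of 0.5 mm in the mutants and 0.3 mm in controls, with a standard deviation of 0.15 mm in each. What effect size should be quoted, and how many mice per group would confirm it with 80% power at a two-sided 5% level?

Let's put the numbers up first. The difference is 0.2 mm and the pooled standard deviation is 0.15 mm, so Cohen's d is 1.33. The normal approximation gives 2 × (1.96 + 0.84)² / 1.33², or about 8.8 mice per group, and allowing for the t distribution takes us to ten.

Now imagine that the follow-up fails, although the littermates, blinding and opposite footpads all looked fine. What could they have missed? The likeliest culprit is our treating the pilot estimate as exact. Its standard error is 0.075 mm, giving a 95% interval of roughly 0.04 to 0.36 mm. If the true difference were 0.15 mm, ten per group would give only about 56% power. That is quite possible, especially if we picked day 7 as the best of several weeks, though nothing here says we did. It argues for a margin without invalidating the calculation.

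We might also have measured injection injury, since the uninjected left foot cannot control for that. But both genotypes receive the same injection, and needle trauma should largely have settled within a week. It would have to differ by a substantial part of 0.2 mm, which is unlikely. Stronger early inflammation against the parasite is a reasonable consequence of losing T cell IL-10. We should simply describe the endpoint as day 7 swelling, leaving parasite control to the limiting dilution assay.

We should quote a difference of 0.2 mm (95% interval roughly 0.04 to 0.36 mm), with d = 1.33, or Hedges' g of about 1.26 after small-sample correction. Ten mice per group, twenty in total, gives 80% power at a two-sided 5% level for the observed effect, with day 7 fixed as the primary endpoint. If we also want to cover a true difference of 0.15 mm, we need seventeen per group.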